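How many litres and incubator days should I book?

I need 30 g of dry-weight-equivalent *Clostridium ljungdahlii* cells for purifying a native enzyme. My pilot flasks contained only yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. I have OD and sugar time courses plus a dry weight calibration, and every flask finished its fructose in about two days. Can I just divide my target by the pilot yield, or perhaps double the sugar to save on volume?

Fix the pilot yield first, because that medium, YTF, starves this species of iron. Adding 20 µM iron(II), or 5.6 mg/L of the sulfate heptahydrate, should cut the volume you need by over a third and each run's length by about half.

Calculate fructose consumption between successive samples. If it stops accelerating while sugar remains, suspect a nutrient shortage, even if the broth is also acidifying. Finishing the fructose proves little, since iron-limited cells consume it with hardly any growth.

Split one preculture between plain and supplemented medium, and confirm that iron keeps consumption accelerating until depletion. Do check, as the expected gain rests on few cultures and ingredient lots vary. Then divide 30 g by the new dry weight per litre. Divide that volume by your capacity per run, round up, and multiply by the new batch time plus turnaround.

Extra sugar alone would probably just prolong the run. Budget roughly 5 µmol total iron per gram of fructose, and retest. Keep iron identical across harvests, since it alters metabolism and may affect enzyme activity.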